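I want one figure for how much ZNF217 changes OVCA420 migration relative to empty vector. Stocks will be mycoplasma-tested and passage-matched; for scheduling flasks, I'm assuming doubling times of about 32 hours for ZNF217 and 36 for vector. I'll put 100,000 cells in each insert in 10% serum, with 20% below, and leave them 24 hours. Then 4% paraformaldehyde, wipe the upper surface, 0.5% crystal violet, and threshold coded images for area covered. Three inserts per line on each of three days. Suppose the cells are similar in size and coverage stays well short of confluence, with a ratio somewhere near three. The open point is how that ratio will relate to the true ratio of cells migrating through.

Let's follow the cells. We load equal numbers, and they can divide before or after crossing, so faster growth could masquerade as migration. Over 24 hours, ZNF217 cells multiply by about 1.68 and vector cells by about 1.59. Even allowing that difference its full effect, we inflate the ratio by only 6%. To create a threefold gap from growth alone, we would need ZNF217 cells to double roughly every 11 hours.

Next, cells that cross could fall into the well, or be lost during fixation and wiping. These are adherent cells in plenty of serum, fixed before we wipe, so losses should be small, and we have no reason to expect a large difference between lines.

Finally, we turn stained cells into area. With similar cell sizes and coverage well below confluence, area should scale with number, provided our common threshold excludes the membrane pores.

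So we can expect the area ratio to track the true ratio of migrated cells closely. A measured 3.0 would correspond to roughly 2.8 after the full growth correction, and we can report about threefold more migration with ZNF217 under these conditions.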